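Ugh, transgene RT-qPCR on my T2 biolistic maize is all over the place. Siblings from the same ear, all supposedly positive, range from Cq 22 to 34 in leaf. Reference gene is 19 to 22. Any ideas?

My best bet is silencing in some siblings, which is common with multicopy biolistic inserts. Normalise each sample first, but your reference explains only about three of those twelve cycles, leaving roughly 500-fold or more. Zygosity alone should account for about one cycle.

Next, the high Cq plants may be null segregants, with 34 reflecting carryover or primer dimer. You could also have two loci segregating, one active and one truncated or silent, both scoring positive by PCR.

I'd take three high and three low expressers and re-genotype fresh tissue, checking that the promoter and coding region are joined and intact. Sample the same part of the same leaf at the same time of day, DNase-treat the RNA, and run no-RT, water and wild-type controls, with melt curves if you use SYBR. The no-RT matters because multicopy DNA can pass for expression.

If the low plants lack an intact cassette, it's segregation. If they have one but little transcript, silencing is likely, and copy number qPCR or a Southern will show whether it tracks with dosage or a particular locus. Treat anything close to your negative controls as undetected.

Carry forward low-copy, well-expressing plants and check their T3. If those scatter too, switch to another event.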